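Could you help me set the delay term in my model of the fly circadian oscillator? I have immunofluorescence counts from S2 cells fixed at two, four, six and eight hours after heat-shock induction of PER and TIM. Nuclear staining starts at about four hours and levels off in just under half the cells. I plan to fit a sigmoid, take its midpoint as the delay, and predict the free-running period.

A direct fit could build a limitation of your cultured cells into the fly's clock. Late, partial entry can arise from too little importin α1, which imports TIM and its passenger PER. Sublines appear to differ in their supply, whereas raising it in flies seems to leave period unchanged. The evidence is thin, so check your cells before fitting.

1. Transfect inducible PER and TIM with either a fixed amount of constitutive full-length importin α1 or empty vector. Blot for endogenous importin too.
2. About two days later, heat-shock at 37°C for 30 minutes. Fix at 0, 1, 2, 3, 4, 6 and 8 hours, since supplemented entry may precede your current first sample.
3. Classify at least 100 cells per condition, blind, as cytoplasmic, uniform or nuclear. Estimate onset and plateau separately.

If importin shortens the lag, your original delay includes a contribution from import capacity and should not become a clock parameter. A persistent lag might involve real regulation, such as phosphorylation. Either way, anchor the period prediction to entry times in pacemaker neurons.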